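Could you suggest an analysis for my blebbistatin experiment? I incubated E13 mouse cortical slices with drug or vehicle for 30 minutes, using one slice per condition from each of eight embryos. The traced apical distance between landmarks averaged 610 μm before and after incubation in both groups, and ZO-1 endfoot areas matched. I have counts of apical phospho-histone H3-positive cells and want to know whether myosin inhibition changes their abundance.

Compare mitoses per 100 μm directly. Density misleads when treatment stretches the surface: brief nocodazole can thin the wall and lengthen its apical edge about 1.2–1.3-fold, lowering density roughly 20%, so treated values must be multiplied by the measured expansion. Labs differ on such shape changes, so check each preparation, as your tracings already do. Your lengths and endfeet stayed the same, leaving nothing to correct. Calculate 100 × count / traced length in μm for each slice, then report the mean within-embryo difference with its confidence interval.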